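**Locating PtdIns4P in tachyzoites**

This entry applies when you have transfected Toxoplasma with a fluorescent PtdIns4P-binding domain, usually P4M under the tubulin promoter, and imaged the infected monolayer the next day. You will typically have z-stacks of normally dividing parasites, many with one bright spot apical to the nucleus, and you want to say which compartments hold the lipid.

An abundant, tight-binding probe can create the spot it labels. Here the apparent Golgi is usually an induced cluster of undersized vesicles holding dense granule cargo, even when growth is normal.

1. Use a weaker binder, such as GOLPH3, or dimmer cells, because both disturb granules less.
2. Stain the granule protein GRA3 in expressing and probe-free parasites, because cargo is visible in both. Clustering beyond the probe-free level reveals the artefact.
3. Bin cells by brightness and map only bins whose GRA3 matches the control, because even weak binders can induce clusters in excess.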